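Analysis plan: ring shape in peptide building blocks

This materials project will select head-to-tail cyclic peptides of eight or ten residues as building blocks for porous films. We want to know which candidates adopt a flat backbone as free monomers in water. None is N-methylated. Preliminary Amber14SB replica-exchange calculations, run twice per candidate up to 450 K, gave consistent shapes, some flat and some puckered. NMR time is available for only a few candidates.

Selection will rest on shapes that recur across different protocols. Consistency within one protocol is insufficient, because a pucker may persist simply through the rarity of concerted ψ rotations. Such artifacts tend to vary with the force field and sampler.

We will cross Amber14SB and Amber96 with two samplers in generalized Born solvent: replica exchange with eight replicas of 1 μs, and 10 μs of simulated tempering over 300–500 K. After excluding the first 10%, each protocol will contribute the same number of 300 K frames. Aligned backbone coordinates will be reduced to the principal components holding 80% of the variance. Flatness will be judged on the centroid of the largest HDBSCAN cluster.

Any shape that dominates just one protocol will be checked for reversible torsion changes and rerun with a higher maximum temperature under the same model. Depletion at 300 K will be read as evidence of trapping.

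Pooled frequencies will not be converted into free energies. Support for this approach comes mainly from rigid rings, so NMR will test our leading choices.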